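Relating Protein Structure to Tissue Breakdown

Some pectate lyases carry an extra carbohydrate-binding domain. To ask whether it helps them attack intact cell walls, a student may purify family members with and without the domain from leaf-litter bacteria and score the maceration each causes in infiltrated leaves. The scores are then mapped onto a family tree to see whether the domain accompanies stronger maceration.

Such an inference requires scores that reflect each enzyme's capacity. Relatives can differ widely in preferred pH, so in a uniform buffer an apparent domain advantage may merely identify the branch that the buffer favors.

Before mapping anything, determine each member's activity on polygalacturonate at 235 nm across roughly pH 3.8 to 10. Transfer each by dialysis to its optimal buffer, omitting phosphate and holding protein and calcium levels constant. Score maceration relative to a neighboring infiltration of that same buffer alone. Only these scores, labeled with their pH, should go onto the tree.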